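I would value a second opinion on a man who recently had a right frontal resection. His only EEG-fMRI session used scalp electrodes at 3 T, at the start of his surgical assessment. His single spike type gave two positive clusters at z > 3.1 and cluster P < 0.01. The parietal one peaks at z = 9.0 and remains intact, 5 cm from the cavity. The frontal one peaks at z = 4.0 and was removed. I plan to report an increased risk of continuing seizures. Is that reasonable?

Yes, go ahead. Removal of a weaker cluster would make me withhold a prediction if the scan had been acquired with intracranial contacts in place. Those attenuate the surrounding signal and may leave the true focus looking secondary. Your recording was from the scalp, so the frontal cluster was not dimmed in that way, and the usual reading of the strongest peak applies.

Document the map's confidence first. High confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302, where z1 and z2 are the two highest cluster peaks. Yours gives 0.625 and passes comfortably.

Then inspect the coregistration and confirm that the parietal cluster stays clear of the cavity at neighbouring thresholds. If it does, classify the map as discordant and state that the dominant activation was spared, which suggests a poorer outcome. Mention the resected frontal cluster without changing the category.

Present this as a risk, since predictive performance is mixed from one lab to another, and check it against your unit's previous scalp cases and his Engel class after a year.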